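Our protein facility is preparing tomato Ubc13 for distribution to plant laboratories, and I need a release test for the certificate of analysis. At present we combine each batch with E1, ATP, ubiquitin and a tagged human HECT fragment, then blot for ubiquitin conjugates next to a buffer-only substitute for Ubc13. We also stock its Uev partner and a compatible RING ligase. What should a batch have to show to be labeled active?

Require direct charging and product formation that depends on the catalytic cysteine. Your buffer control could let a dead batch pass, because an E2-like protein incapable of carrying ubiquitin can still elicit chains from truncated HUWE1. Support for that is limited, and an inactive reference will reveal whether your fragment does likewise.

Make that reference first. Purify the active-site cysteine-to-alanine mutant by your production procedure, and check that it folds but takes up no ubiquitin.

For each batch, give 2.5 µM Ubc13 up to ten minutes at room temperature with 300 nM E1, 20 µM ubiquitin, 5 mM ATP and magnesium. Leave out ligase and Uev, which can weaken the charged band. Split the sample, and require a shift of roughly 8.5 kDa in the unreduced half only.

Next compare batch and reference at matched concentrations, preferably using the RING ligase, which depends on E2 chemistry. Test both with and without Uev, since its effect is not consistent across systems. Release batches that charge and make products the reference cannot. Before rejecting one for lacking a smear, inspect for monoubiquitinated protein and free chains, including di-ubiquitin near 17 kDa.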